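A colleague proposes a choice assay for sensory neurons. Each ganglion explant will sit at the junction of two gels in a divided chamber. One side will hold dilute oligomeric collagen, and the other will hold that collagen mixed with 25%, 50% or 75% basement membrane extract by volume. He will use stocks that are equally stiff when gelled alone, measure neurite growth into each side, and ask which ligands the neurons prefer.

A quick reading would call any lopsided growth a ligand preference, when the neurons might also be facing a step in stiffness. Dilute pig skin oligomeric collagen mixed with equally stiff growth factor reduced Matrigel is softer at 50% and 75% Matrigel than it is alone. At 25% it shows no clear softening, but the evidence is slim. Other materials may behave differently, so he needs numbers for his own.

He should begin by stating the largest difference across the junction that he could tolerate, since a non-significant comparison would not prove the sides alike.

The essential addition is rheometry of the collagen, the extract and all three mixtures, with the half-and-half mixture first. Using a single extract lot throughout, he should let each sample set on the instrument for 30 minutes at the chamber's gelling temperature, usually 37 °C. He should then record the storage modulus, G′, at 1 Hz and 1% strain, with three samples per recipe.

He should also tabulate the final concentrations of both components. His mixtures retain only three quarters, half and a quarter of the original collagen. Confocal reflection images will show whether fibril length and branching change across the junction. It is unsettled whether the softening comes from dilution alone or from extract disturbing fibril connections. If that distinction matters to him, he can compare each mixture with collagen diluted to the same extent in buffer.

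For a side that proves too soft, the first thing to attempt is a more concentrated stock, giving equal final collagen on both sides. That may not be enough, and the extract stays diluted, so the new recipe must return to the rheometer.

I would approve the plan with these additions. Pairs within his tolerance can be called stiffness matched, with any fibril differences noted. The rest must be reformulated and retested, or reported with stiffness as a competing explanation.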